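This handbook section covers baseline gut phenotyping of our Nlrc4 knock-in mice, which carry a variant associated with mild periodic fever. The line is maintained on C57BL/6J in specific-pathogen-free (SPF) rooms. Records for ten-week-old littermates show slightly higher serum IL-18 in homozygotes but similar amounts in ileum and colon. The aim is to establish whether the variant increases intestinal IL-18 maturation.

1. Record the tissue result as inconclusive. Resident bacteria induce enough IL-18 to conceal a mild variant, even among littermates.
2. Rederive heterozygous embryos into germ-free fosters and intercross the offspring, allowing several months. This step matters most, because wild-type IL-18 falls very low without microbes while variant-driven IL-18 can remain.
3. Keep the mice in isolators and monitor by culture and 16S PCR, since contamination can restore the background.
4. Retain age- and sex-matched SPF mice of both genotypes, because sterility could erase a phenotype that depends on microbial ligands.
5. Snap-freeze flushed, weighed, whole segments, as isolated epithelium may show only precursor.
6. Assay all groups together, normalize to weight, and blot individual mice. Maturation requires a stronger 18 kDa band, because immunoassays may also count the 24 kDa precursor.
7. Confirm that germ-free wild types have lost most of their IL-18. Then, for each segment, subtract the SPF mutant-minus-wild-type difference from the germ-free one. This interaction tests masking, which has limited support and needs checking in every line.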